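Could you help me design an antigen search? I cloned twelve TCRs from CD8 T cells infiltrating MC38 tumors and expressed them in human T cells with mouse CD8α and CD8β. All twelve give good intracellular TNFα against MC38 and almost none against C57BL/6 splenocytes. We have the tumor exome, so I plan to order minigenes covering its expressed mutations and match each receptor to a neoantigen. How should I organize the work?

Before ordering, repeat the splenocyte test with CD107a as the primary readout. A mutation library assumes that your receptors ignore normal cells, yet a self-reactive TCR can degranulate clearly while making barely any TNFα, probably because degranulation needs less antigen. You could end up searching for a neoantigen that does not exist.

1. Test your receptors and several irrelevant TCRs against medium, MC38 and dye-labeled splenocytes, both fresh and cultured. Check sensitivity by titrating a known peptide with its matching TCR.
2. Add fluorescent anti-human CD107a immediately, then brefeldin A and monensin after one hour. At five hours, stain for TNFα and analyze live, dye-negative cells expressing mouse TCRβ and CD8.
3. For each marker, subtract the higher of the medium or matched irrelevant-TCR backgrounds. A reproducible excess above three negative-control standard deviations counts, even for CD107a alone. Confirm weak responses by blocking MHC class I.

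Take receptors negative for both markers, with working controls, into the minigene screen as provisionally tumor-specific. Search unmutated proteins for the targets of the others.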